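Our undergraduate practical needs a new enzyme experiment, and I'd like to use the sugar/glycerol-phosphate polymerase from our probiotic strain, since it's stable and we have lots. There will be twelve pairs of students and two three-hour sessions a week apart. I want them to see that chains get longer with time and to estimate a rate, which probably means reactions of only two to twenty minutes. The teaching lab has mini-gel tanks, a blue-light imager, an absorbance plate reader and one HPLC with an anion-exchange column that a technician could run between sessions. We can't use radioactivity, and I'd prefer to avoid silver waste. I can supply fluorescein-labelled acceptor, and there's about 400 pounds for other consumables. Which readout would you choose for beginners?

I'd choose mini-gels on the blue-light imager. Every pair sees their chains lengthen, and fluorescein needs no stain.

1. In week one, students sample a reaction at 0, 2, 5, 10 and 20 minutes into loading buffer containing excess EDTA, then freeze the samples.
2. In week two, they run 20 to 25% TBE gels, two pairs per gel, loading about 10 pmol acceptor per lane. Six precast gels plus spares should leave money for donors.
3. They plot typical chain length against time to estimate repeats added per minute, using a marker of tagged chains of known length.

Rehearse once to find the right enzyme dilution, and use Orange G, since bromophenol blue can mask fluorescence. If bands won't resolve, measure acceptor disappearance instead. HPLC suits one shared demonstration, as sixty samples would take days. Use an overnight reaction for that, because sugar and glycerol-phosphate can shift retention in opposite directions, leaving short products almost on top of the acceptor.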